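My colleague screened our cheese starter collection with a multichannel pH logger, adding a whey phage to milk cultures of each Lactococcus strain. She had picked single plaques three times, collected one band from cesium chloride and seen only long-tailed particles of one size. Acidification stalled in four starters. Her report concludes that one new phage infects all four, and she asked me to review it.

The logging is sound, but the conclusion should read, "The stock showed one morphotype and stalled four starters, and it may contain several phages." A pH trace cannot say what stopped the culture. Her purification does not settle that either, because distinct phages can share a shape and density and turn up together in plaque after plaque. Little is known about how often this happens, so she should check her own tube.

My main request is that she sequence DNA from nuclease-treated particles of the stock she added to the milk. She should assemble all clean reads de novo and inspect every viral contig and the unmapped reads, since keeping only the best contig would hide a companion. If one genome explains essentially all viral reads at high depth, she can claim one phage within the detection limit.

If several genomes emerge, she should test fresh single-plaque lysates with primers specific to each, then propagate and resequence any with one marker. Markers that stay together should be reported as co-occurring phages. Finally, each stalled starter needs a demonstrated rise in titer, with genome-specific quantitative PCR for a mixture to show which member grew.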